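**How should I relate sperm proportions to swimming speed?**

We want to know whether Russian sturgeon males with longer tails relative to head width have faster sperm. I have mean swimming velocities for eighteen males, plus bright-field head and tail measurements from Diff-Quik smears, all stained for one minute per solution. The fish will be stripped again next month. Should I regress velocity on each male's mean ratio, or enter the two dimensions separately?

**Best answer**

Remeasure before fitting either model. That staining swells Russian sturgeon heads despite fixation, and faint tail tips are easily missed. Both errors lower your ratio, however uniformly you processed the slides. Shorter dips lose the tails, and plain eosin also causes swelling.

Next month, record velocities again and use Spermac, which gives clear tails and dimensions near electron microscopy values. Allow 5 minutes for fixation, 15 minutes for drying at 37 °C, and 1 minute apiece in A, B and C, rinsing each off with tap water. Then regress velocity on each male's mean ratio.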